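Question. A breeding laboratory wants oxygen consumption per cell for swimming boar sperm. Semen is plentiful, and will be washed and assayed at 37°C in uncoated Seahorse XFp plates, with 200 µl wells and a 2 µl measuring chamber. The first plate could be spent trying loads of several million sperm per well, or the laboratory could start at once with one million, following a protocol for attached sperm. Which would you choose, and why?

Model answer. The second option borrows a cell number from an assay in which the cells sit somewhere else. A detector that encloses the bottom of a vessel captures cells fixed there, but misses most of those spread through the liquid. Equal loads then give very unequal signals.

Of a million evenly swimming boar sperm, just 10,000 would be inside the chamber. Their oxygen use might be hard to distinguish from the blanks, and dividing it by the full million would understate the rate per cell about a hundredfold. Healthy semen could appear almost inert.

I would try the higher loads. Mouse sperm give stable oxygen consumption and acidification rates without attachment at about 8 × 10⁶ per well, and even at that density, mixing replaces the oxygen used in each reading. Boar sperm may have a different demand, so this figure is only a starting point. Run duplicate wells of four, eight and twelve million, with two blanks, mixing for two minutes, waiting for one and measuring for three. Choose a load that reads well above background, without drift, and with full oxygen recovery every cycle. Afterwards, mix each well, count a 10 µl sample, and divide the rate by the number of sperm in 2 µl.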